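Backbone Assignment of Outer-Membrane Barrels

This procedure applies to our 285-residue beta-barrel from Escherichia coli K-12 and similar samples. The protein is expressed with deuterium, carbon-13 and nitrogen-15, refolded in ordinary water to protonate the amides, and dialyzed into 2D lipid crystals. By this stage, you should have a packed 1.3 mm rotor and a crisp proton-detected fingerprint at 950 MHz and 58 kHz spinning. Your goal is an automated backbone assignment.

Most people would first record (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, then expect the software to finish the job. For a barrel this long, it may place just one residue in four. The likely cause is that only the amide peak holds each set of carbons together, and many amides overlap even in crisp spectra.

1. Book those six and one whole extra pair at the same time. Either pair below may raise the yield to about two residues in four, which is the largest gain you can expect from added spectra.

2. Start with (H)CANH and short test acquisitions of the longer experiments, so that your time estimates reflect this rotor.

3. With sufficient sensitivity, take the 4D pair, sampling nonuniformly if useful. (H)COCANH gives CO(i) and CA(i) at amide i, while (H)(CO)CACONH gives CA(i−1) and CO(i−1). A candidate neighbor must then match both carbons together.

4. Otherwise, take the 3D nitrogen pair. (H)N(CA)(CO)NH supplies N(i−1), and (H)N(CO)(CA)NH supplies N(i+1), which sidesteps similar carbon shifts. Neither pair is known to be better per hour.

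5. Add the experiment definitions to FLYA's library so that it can predict their peaks. Run it ten times with a population of 50 and 15,000 iterations, allowing 0.07 ppm for protons and 0.4 ppm for heteronuclei.

6. Exclude poorly supported results by requiring agreement in 80% or more of runs. Score only stretches of at least two residues in which each has at least two backbone atoms assigned.

7. Leave out peak lists in turn and rerun, because the yields above are rough guides from sparse evidence. Once coverage is leveling off, stop acquiring and extend by hand. More spectra will probably add few residues, and cannot restore amides lost to motion or poor back-exchange.

8. Trace every automated stretch through the data, ideally the 4D pair, since some assignments that FLYA trusts cannot be confirmed.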